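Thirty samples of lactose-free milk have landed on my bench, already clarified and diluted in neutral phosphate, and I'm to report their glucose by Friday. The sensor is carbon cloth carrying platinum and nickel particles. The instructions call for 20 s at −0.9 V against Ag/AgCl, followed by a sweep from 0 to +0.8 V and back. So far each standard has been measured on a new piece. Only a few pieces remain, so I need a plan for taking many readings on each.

Single-use standards tell me nothing about repeated use. If product builds up, the last milks will read low, so I need to decide what happens between sweeps.

My instinct with platinum is to clean it anodically. However, its main role here is producing hydroxide. Glucose reacts at NiOOH, and the likely leftover is gluconate held on oxidized nickel. That would explain why resting these electrodes at even 0 to +0.2 V makes them less reusable.

Could the next −0.9 V pulse clear it? No, the signal declines despite that pulse, which may just push the residue through further reactions. I need a mild release step ahead of it.

My order will therefore be pulse, immediate sweep, −0.2 V for 60 s in the same liquid, and then a solution change, with no stirring. Five buffer cycles will precede a new calibration.

Those hold conditions aren't well optimized. I'll spend the spare pieces repeating my strongest standard with no hold and with holds near −0.2 V, judging drift from raw currents. Blanks and spiked milk must also pass before I start.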